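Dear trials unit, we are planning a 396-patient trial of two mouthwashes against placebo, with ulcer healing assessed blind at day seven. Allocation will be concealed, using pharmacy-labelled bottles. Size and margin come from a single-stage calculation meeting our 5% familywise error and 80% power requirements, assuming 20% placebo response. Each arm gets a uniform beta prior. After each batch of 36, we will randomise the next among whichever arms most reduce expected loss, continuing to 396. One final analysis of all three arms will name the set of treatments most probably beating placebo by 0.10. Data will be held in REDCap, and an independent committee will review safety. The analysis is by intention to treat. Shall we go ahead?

Concealed allocation, blind assessment and intention-to-treat analysis address the usual sources of bias. Uniform priors carry little weight at this size, and a day-seven outcome is quick enough to guide successive batches. Repeated looks do not create repeated chances to declare success, since recruitment always continues to 396.

The error guarantee, however, was calculated for a different design. With 132 patients per arm and 20% response, the standard error of a difference is roughly 0.05. A margin of 0.10 is therefore about two standard errors, consistent with familywise error near 5%. Under adaptive allocation, arm sizes depend on earlier outcomes, so the same margin no longer gives the same protection. An unluckily low placebo estimate could go uncorrected if that arm stops recruiting, as could a poor start for an effective mouthwash. Adaptation may also improve accuracy by concentrating patients on close decisions, so the net effect cannot be inferred from the fixed total.

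Allowing arms to miss batches also weakens the comparison itself. Changes in ulcer severity, season or recruiting sites cancel when all arms recruit together in constant proportions. They need not cancel when placebo patients come mainly from early batches and treated patients from later ones. The final pooled analysis could then credit a mouthwash with a change in the patients, and blinding would not prevent this.

The trial should proceed after two changes. First, keep placebo in every batch and stratify the final comparisons by batch. Second, simulate that exact allocation and decision rule before recruitment, covering zero, one and two effective mouthwashes with plausible variation and drift in placebo response, and adjust the decision threshold or size if the error or power target is missed. It is quite certain that the single-stage calculation does not establish those targets for this design, although the size and direction of any discrepancy remain uncertain.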